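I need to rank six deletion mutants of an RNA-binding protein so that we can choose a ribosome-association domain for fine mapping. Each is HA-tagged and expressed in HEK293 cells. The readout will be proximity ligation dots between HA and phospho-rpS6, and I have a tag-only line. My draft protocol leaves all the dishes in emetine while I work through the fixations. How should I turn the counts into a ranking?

Most people would divide each mutant's count by the wild-type count, trusting irreversible emetine to hold everything in place. But stalled ribosomes can lose regulatory proteins. Emetine can reduce this signal while raising phospho-eIF2α, which marks initiation arrest. If your wild type falls toward background, the ranking becomes mostly noise.

Settle the preparation first. Give wild-type cells either vehicle or 100 µg/ml cycloheximide for 15 minutes at 37 °C, staggering additions so that every dish is fixed on time. Compute (treated − tag-only)/(vehicle − tag-only) from dots per cell, and blot sister dishes for phosphorylated and total eIF2α. Proceed if the ratio is close to one and phosphorylation is unchanged. If either check fails, use less drug, less time or fixation alone. These conditions have support from only one protein.

Then rank background-subtracted mutant counts relative to wild type, keeping vehicle arms throughout. Check that construct expression and phosphorylated and total rpS6 are comparable. Before fine mapping, use sucrose gradients to confirm that your chosen deletion reduces sedimentation with polysomes.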